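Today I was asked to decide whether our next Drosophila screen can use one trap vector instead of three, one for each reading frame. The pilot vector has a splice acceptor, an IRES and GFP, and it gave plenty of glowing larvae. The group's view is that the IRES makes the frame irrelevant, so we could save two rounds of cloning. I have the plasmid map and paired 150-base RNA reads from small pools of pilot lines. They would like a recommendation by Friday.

The argument needs the IRES to be in the mature message, and glowing larvae don't establish that. A cryptic acceptor just before GFP could remove it, and we would simply have collected the insertions that still translate. So I need the real junctions first.

Searching beside the designed acceptor would find only transcripts that agree with the map. I'll instead search both orientations for GFP's first bases, taking enough to have no fly genome match, and require GFP in the mate. I must exclude stretches shared with our eye marker. Then I'll walk upstream until the plasmid match ends, trim the cassette bases and map the rest. Each junction should follow a cassette AG and meet a fly donor, with flanking PCR confirming position and orientation.

I have little basis for predicting the outcome. If independent lines lack the IRES, I can't promise frame independence, and I'll work out the frames from the observed junction. If they retain it, that objection goes, although retention alone doesn't prove that it works.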